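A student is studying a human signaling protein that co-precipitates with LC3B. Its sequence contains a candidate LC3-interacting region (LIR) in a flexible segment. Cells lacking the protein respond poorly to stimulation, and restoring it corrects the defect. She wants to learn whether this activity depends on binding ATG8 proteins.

Question 1. What would most people try first?

They would substitute alanine at core positions 0 and +3, confirm lost LC3B binding, and test rescue.

Question 2. Why would normal rescue be inconclusive?

The mutant may still bind most other ATG8 paralogs, which could sustain signaling.

Question 3. What should she do?

She should also delete the core and its C-terminal flank, initially −1 through +8, and test both mutants against all six paralogs. Those boundaries are thinly supported, so either mutant must show strongly reduced binding to every wild-type partner before counting as binding-deficient.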